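After spinal injury, mice lacking the protein alpha-synuclein can walk worse than controls while keeping more nerve fibres. Their surviving circuits probably receive too little dopamine drive, so walking scores hide the tissue protection.

Worms lacking two RNA regulators, GLD-1 and GLS-1, begin meiosis, the division that makes eggs and sperm, yet fail to stain for its usual marker. Nobody knows why, but the process wrongly looks blocked.

In both, the intervention disturbs the readout separately from its subject.

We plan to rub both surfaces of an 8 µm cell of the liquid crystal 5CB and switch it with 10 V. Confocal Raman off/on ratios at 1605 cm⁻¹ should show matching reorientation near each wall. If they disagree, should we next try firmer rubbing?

Here too, the intervention reaches the readout.

| Case | Intervention | Subject | Readout needs |
|---|---|---|---|
| Mice | Deletion | Spared tissue | Nerve drive |
| Worms | Mutations | Meiosis | Detectable marker |
| Cell | Voltage | Reorientation | Steady focus |

Switching changes the refractive index, distorting the focus differently at each depth. Wherever that loses signal, the ratio is inflated, so a mostly optical gap can resemble unequal anchoring.

Unlike the animal readouts, this one can be corrected by division. Before rubbing again, record the polarisation-insensitive 625 cm⁻¹ band in every spectrum. Divide the 1605 cm⁻¹ intensity by it, then recalculate off/on at each wall. Pursue anchoring only if the gap survives beyond the noise.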